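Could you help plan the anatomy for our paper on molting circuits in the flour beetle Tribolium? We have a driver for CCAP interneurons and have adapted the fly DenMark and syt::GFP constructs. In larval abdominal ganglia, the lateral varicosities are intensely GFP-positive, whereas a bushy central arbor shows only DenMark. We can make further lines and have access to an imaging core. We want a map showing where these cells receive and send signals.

Your priority is an nsyb::GFP line, examined alongside CCAP immunostaining. Peptides occupy dense-core vesicles, classical transmitters occupy small clear ones, and syt::GFP can largely report the former. The central arbor could therefore make output synapses however brightly the varicosities outshine it. This preference is inferred from one fly cell class, so test it in your beetles.

1. Trace individually labeled cells with a membrane marker, because overlapping neurons can imitate a mixed branch.

2. Compare both vesicle reporters, CCAP and DenMark region by region. Dscam17.1::GFP is an alternative dendritic marker in flies, while GFP::shal2 can miss fine branches.

3. Score input, synaptic output and peptide release separately. DenMark with nsyb::GFP but no peptide suggests input plus synaptic output. All markers together suggest a mixed branch that also releases peptide. Peptide-rich swellings without DenMark suggest peptide output, often non-synaptic. DenMark alone suggests input only once both vesicle reporters have been tried. Treat weak, continuous signal in primary neurites as probable transport.

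4. Examine disputed regions by serial-section immunogold electron microscopy. Require clustered clear vesicles or a dense bar facing a postsynaptic thickening, without insisting on T-bars. An active-zone reporter is a sensible interim check, though unvalidated here.

5. If the CCAP antibody fails on sections, express a peptide with a proven antibody, and verify that its native projections can be distinguished from yours. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixation.

6. Sample between varicosities too, or you may miss a sizable minority of synapses. Peptide labeling also overlooks many peptide-poor profiles, so a few identified outputs establish their existence without giving their share.

The central arbor may prove to be a conventional dendrite, as some peptidergic cells are well polarized. Until these checks are done, report its synaptic output as undetermined.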